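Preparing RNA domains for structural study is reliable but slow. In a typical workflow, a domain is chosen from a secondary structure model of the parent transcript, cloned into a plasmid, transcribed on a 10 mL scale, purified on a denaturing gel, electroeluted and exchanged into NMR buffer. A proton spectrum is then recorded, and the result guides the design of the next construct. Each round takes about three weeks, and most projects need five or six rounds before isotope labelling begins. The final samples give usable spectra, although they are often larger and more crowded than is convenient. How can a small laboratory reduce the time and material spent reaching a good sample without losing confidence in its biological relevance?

The biggest saving comes from screening constructs in parallel at small scale. An imino spectrum needs only a fraction of the material required for assignment, so large preparations can wait until the construct is chosen.

1. Establish a reference. Record the parent's imino spectrum if its size allows. It need not be assigned. Probe the parent transcript by SHAPE or DMS under functional conditions, ideally also in cells, and use conservation and covariation to locate the domain. Treat its boundaries as provisional, since models can miss nucleotides that the fold needs.

2. Design eight to twelve constructs together. For a multidomain parent, trim in 10-nt steps, from both ends together and asymmetrically. Include aggressive truncations of 25 to 45 nt to reduce crowding, replacing peripheral arms with stable tetraloops and closing cut helices with G-C pairs. Use predictions to check engineered changes, but let spectra judge the ends.

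3. Skip cloning. Transcribe from synthetic oligonucleotides or PCR products, with two 2′-O-methyl residues at the template strand's 5′ end to limit extra nucleotides. Optimise magnesium in 20 µL, then run 0.5 to 1 mL.

4. Simplify purification. If an analytical gel shows one dominant product, add EDTA, phenol extract, desalt and wash into NMR buffer in a centrifugal filter. Reserve gels or anion exchange for messy reactions.

5. Snap cool while dilute and record imino spectra under the parent's conditions. About 10 to 20 nmol in a 3 mm tube gives 50 to 100 µM, usually enough within an hour on a cryoprobe. Look for sharp peaks, with none new or lost from the core beyond those you engineered, and check for dimers on a native gel. Continue past failures, since a shorter fragment may recover by losing a strand that mispairs. Where neighbours go from extra peaks to missing ones, scan between them in single nucleotides, as one or two can sometimes decide the fold.

6. Validate the best two or three. Compare their probing profiles and imino shifts with the parent's, with and without magnesium, and test binding or activity. Where function requires the whole transcript, put the engineered changes back into it, alongside disruptive and compensatory mutations.

7. Scale up the smallest construct that passes, and record an unlabelled NOESY at full concentration to overlay on the parent's before buying isotopes.

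A round should take about a week once templates arrive, and two or three rounds may be enough. If every short construct differs from the parent, suspect a missing long-range contact. Keep the larger domain in that case, and simplify its spectra with nucleotide-specific labelling or deuteration.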